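Rebuilding a plasmid that carries a bacterial phage-defence operon should let me test a single edit. Yet I read that an ordinary cloning strain can return only broken copies, possibly because the working system harms it.

Hamster cells lacking surface sugars, used as binding controls, have a related trouble. Sugar-making cells of unknown origin can overrun a stock within weeks. In both cases, what grows out differs from what was intended.

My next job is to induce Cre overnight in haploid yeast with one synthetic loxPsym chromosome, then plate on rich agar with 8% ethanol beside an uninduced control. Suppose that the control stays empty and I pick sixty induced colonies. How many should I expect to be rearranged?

I too am collecting whatever grows after a costly change, and that favours cells spared the cost. Recombination corresponds to the working operon, and cells escaping Cre probably gain ground as the broken clones or sugar-makers do. Sixty would be an overestimate. Neither parallel gives a number, but the rough, thinly supported expectation for this selection is 15 to 25.

The empty control cannot certify rearrangement, since unrearranged colonies also depend on induction, and nobody knows why. I will add a reporter that Cre flips heritably to Leu+, and select on ethanol without leucine. That should enrich strongly. To learn the actual fraction, I will run PCR across loxPsym sites in random picks and sequence some negatives.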